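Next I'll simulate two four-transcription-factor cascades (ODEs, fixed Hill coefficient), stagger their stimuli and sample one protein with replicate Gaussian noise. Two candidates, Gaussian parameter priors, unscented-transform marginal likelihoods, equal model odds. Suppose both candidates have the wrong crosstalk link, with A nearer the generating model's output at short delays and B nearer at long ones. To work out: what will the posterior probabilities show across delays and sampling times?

The unscented transform summarises each prediction as one Gaussian, although Hill saturation can skew it. That error could decide near-ties and shift the crossover, but reversing a clear win would require it to exceed the log-likelihood gap from misfit, which grows with replicates and falling noise.

With comparable priors, expect A to win at short delays and B at long ones, often with probabilities near 1 at informative sampling times. Probabilities should sit near 0.5 around the crossover and wherever predictions coincide, such as before crosstalk reaches the measured protein. They must sum to 1, so confident support only identifies the less wrong model for that particular experiment.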